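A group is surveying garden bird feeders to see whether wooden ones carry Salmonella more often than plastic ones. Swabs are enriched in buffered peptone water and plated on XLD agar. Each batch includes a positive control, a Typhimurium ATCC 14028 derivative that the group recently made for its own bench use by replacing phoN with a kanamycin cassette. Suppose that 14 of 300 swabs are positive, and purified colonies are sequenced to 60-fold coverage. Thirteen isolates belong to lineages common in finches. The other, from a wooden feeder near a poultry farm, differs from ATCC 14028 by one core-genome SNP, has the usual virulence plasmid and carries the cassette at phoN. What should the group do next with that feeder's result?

The odd isolate came from a wooden feeder near a poultry farm, which makes a Typhimurium unlike the finch lineages seem plausible at first. A single SNP from ATCC 14028 is suspicious, although close wild relatives could exist, and the virulence plasmid says little because it is common in this serovar. The kanamycin cassette at phoN is far more telling, since the group recently made that exact change for its own bench use.

For the feeder to be the true source, that construct would have had to leave the laboratory, reach a garden and survive until swabbing. Nothing suggests such a journey, and the farm does not explain it. Independent acquisition of the same cassette at the same locus in the same background is not credible.

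Inside the laboratory, the route is short. The control accompanies every batch, and a few cells transferred into peptone water would multiply into a convincing positive. They could also have crossed during XLD plating or colony purification, or a tube could have been mislabelled before sequencing. A little stray control DNA would not produce a consistent genome at 60-fold coverage, and one SNP is compatible with construction or subculture.

The remaining thirteen isolates belong to finch lineages, so the control cannot account for them, and there is no reason to discard the survey. However, the control could have outgrown or replaced something real in this sample, so the feeder cannot simply be scored as negative.

The group should record this result as contamination by its positive control and exclude it from the comparison of wood and plastic, leaving 13 positives among 299 valid swabs. It should review that batch's handling and labels, and swab the feeder again, processing it apart from the control and reporting it as a later sample. I am virtually certain the isolate is the group's own strain, though the point of entry remains unknown.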